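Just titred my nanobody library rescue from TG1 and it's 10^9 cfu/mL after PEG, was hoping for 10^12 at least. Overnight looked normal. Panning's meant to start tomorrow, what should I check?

Check the titration first, since poorly infectable TG1 can undercount enormously. Retitre today on cells from minimal medium, grown at 37 °C to OD600 0.5, alongside a known phage stock. Meanwhile, measure A269 minus A320, where 0.1 means roughly 10^12 particles/mL, though debris inflates it.

If particles really are scarce:

- Titre any saved PEG supernatant. If the phage are there, reprecipitate with a fifth volume of 20% PEG/2.5 M NaCl for an hour on ice.
- Check that the overnight had kanamycin and the helper titre supported an MOI of 10 to 20.
- Check that you removed the glucose, which mainly suppresses display.

Start a backup rescue from library glycerols today. Pan only if your input covers the diversity at least 100-fold, because clones lost in round one won't return.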